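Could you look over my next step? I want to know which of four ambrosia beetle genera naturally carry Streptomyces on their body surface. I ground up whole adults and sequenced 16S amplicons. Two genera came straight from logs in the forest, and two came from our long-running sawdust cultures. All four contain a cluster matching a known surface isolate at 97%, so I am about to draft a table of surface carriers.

Enter all four as unknown for now, because none of these samples isolates the surface of a wild beetle.

Grinding pooled the forest beetles' guts with their cuticles, and a 97% match cannot separate them again. In fungus-farming ants, nearly identical Pseudonocardia live in the gut of some lineages and on the cuticle of others. Your cultured beetles raise a further doubt, since rearing can add bacteria that wild insects lack. Whether either happens in your beetles needs a direct check.

1. Collect young and mature adults of every genus from several independent galleries, and preserve them on site.
2. Dissect cuticle and gut into separate tubes. Sequence both directly, since culturing can magnify rare strains.
3. Include blanks and, if available, a confirmed wild carrier to help you judge weak signals.
4. Give surface and gut their own columns. Enter surface presence only for consistently positive wild cuticles, and absence for well-sampled negative ones.
5. Where only reared beetles have positive cuticles, report probable laboratory acquisition.

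Restrict each absence to the populations and body parts you examined.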